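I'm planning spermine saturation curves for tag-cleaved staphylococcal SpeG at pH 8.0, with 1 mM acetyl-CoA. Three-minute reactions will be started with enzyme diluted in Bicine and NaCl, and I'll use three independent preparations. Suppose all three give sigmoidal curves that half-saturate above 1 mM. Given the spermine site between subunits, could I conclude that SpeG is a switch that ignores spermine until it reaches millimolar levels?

Your concentration axis could be varying two things at once: how much substrate is available, and how much of the enzyme has been activated since mixing. When a protein enters an assay without its activating ligand, wells with more ligand may rouse more of it. That can produce an apparent threshold, and independent preparations handled alike will reproduce it faithfully.

Spermine probably has this double role with SpeG, although the mechanism is unproven. Enzyme kept with spermine gives a hyperbolic curve, half-saturating around 60–70 µM. Your protocol could therefore put efficiency about a thousandfold too low and suggest a switch that primed enzyme doesn't show. Nobody knows which state predominates in cells, so your curves wouldn't support the physiological claim.

Treat such a result as a reason to check handling. Keep SpeG in 4 mM spermine at 100 µg/mL, and in 0.4 mM as a 40× working stock. Dilute twentyfold into twice each test concentration, pre-incubate until extra time makes no difference, and start with an equal volume of 2 mM acetyl-CoA. Include the 10 µM carryover on your axis. Run unprimed enzyme under matching conditions, and fit both curves with the Hill coefficient free and then fixed at 1.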